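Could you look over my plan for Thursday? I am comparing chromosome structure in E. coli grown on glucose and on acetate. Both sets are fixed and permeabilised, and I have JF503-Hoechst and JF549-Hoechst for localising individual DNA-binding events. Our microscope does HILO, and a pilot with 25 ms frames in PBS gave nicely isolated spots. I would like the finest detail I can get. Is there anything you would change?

Yes, change the imaging solution. Make up 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl on the day, and adjust to pH 8.0 once the MEA is in. Skip the oxygen scavenger.

This may sound odd for probes that require no photoswitching, and you might worry that a thiol will interrupt their emission. In practice, event durations stay similar, while both of your conjugates shine more brightly than in PBS. JF503-Hoechst benefits most, gaining about as much precision as twice the photons would give, so start with it.

Titrate each growth condition from 400 towards 800 pM, keeping the spots separate. Keep your 25 ms exposure and acquire 10,000–15,000 frames at 1–5 kW/cm².

On the first slide, run both solutions on the same cells without touching the settings, rinsing at least three times at the exchange. Check brightness and NeNA precision before merging, and make sure events neither shorten nor dwindle. Use the entire formulation, since nobody has established which ingredient is responsible.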